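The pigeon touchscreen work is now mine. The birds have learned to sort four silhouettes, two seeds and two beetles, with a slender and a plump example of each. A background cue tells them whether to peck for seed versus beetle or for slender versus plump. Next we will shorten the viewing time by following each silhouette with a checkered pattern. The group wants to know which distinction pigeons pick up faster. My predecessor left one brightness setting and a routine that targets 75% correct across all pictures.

That routine could hit its target while the slender pictures are mostly invisible. A bird rewarded for pecking "slender" whenever it sees nothing would then look quick at body shape. The same habit is useless for seed versus beetle. My main job is to make the four pictures equally detectable.

1. I'll train a present/absent response and run it with the real mask, leaving half the trials blank. Pictures will be interleaved over onset intervals from chance to ceiling, with the mask's position jittered so that overlap gives no reliable cue.

2. For each bird, picture and interval, I'll calculate d′ = z(hit rate) − z(false-alarm rate) against the shared blanks and bootstrap confidence intervals.

3. I'll compare pictures at intermediate intervals, since the extremes hide differences, and see whether the weak ones share a key.

4. I'll change individual contrasts, swap pictures or change the mask, then retest. The leftover gain is (c − 0.5)(b − a)/2, where a and b are the chances of seeing slender and plump pictures, and c is the share of unseen trials answered "slender". It must be small beside the effect we expect.

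5. I'll fix each picture's settings across tasks and choose common intervals that keep both off floor and ceiling. The main experiment will retain a detection block, and I'll inspect errors by picture.

6. For each bird, I'll fit the probability of seeing as s = 1 − exp(−(interval/α)^β), with one α per picture and a common β. Predicted accuracy is s + (1 − s)g, where g is the task's probability of guessing that picture's correct key. Blanks get their own curve. I'll compare this by AICc with a model having one α per task. If the picture model wins, a gap needn't mean different processing.

The support for this is thin and comes from humans, so those checks matter. Matching won't equate the features each task needs, and U-shaped masking would require another curve.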